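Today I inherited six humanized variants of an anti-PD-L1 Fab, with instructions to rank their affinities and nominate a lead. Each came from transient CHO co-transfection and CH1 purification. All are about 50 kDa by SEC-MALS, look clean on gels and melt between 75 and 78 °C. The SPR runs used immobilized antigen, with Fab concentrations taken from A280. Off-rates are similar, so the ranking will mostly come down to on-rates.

An on-rate is only as good as the concentration I enter, since the association phase depends on their product. I therefore need to know how much of each A280 reading is Fab.

The quality checks cannot tell me. Some humanized Fd chains (VH-CH1) avoid BiP retention and are secreted as disulfide-linked homodimers alongside Fab. These match Fab on CH1 resin, SEC-MALS, gels and thermal scans, but are not expected to bind antigen. If half a sample were dimer, its on-rate would look twofold too low and its KD twofold too high, with the off-rate unchanged. Because the tendency depends on sequence, I could end up ranking assembly instead of affinity.

I will work in this order.

1. Before fitting anything, I will get non-reduced intact LC-MS on all six. Each needs its own predicted Fd–light, Fd–Fd and light–light masses, corrected for modifications and for the 2 Da lost with each disulfide. Merely seeing both chains after reduction would leave the question open.
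2. I will have each heavy chain transfected alone and purified identically. A generous yield of dimer flags a susceptible variant and provides a standard, without giving the contamination in my SPR samples.
3. I will determine those samples' calibrated molar Fd:light ratios, R, from separated reduced chains. Where only Fab and Fd dimer occur, the dimer share is (R−1)/(R+1). Fab concentration is then total molar concentration times 2/(R+1), which I can use for a provisional refit.
4. I will have affected contenders remade, trying five parts light-chain plasmid to one part heavy. Light-chain affinity purification is a plausible but unproven alternative. For a valuable variant that keeps forming dimer, I could propose interface mutations in heavy-chain CDR2 or CDR3.
5. I will confirm intact mass and rerun binding on anything remade.

All six may prove clean, in which case this concern disappears. Until then, each sample could be Fab, Fd homodimer or a mixture, and I will not nominate a lead on these on-rates.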